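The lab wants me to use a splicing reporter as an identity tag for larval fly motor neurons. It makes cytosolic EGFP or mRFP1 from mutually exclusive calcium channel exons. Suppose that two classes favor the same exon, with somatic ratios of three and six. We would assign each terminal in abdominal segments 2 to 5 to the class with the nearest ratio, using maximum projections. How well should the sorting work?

This classifier learns its reference values in one location and applies them in another. If readings drift systematically between the two, mistakes pile up in one direction, however cleanly the references separate.

Here the references are somata and the unknowns are terminals, where reporters of this sort show a stronger preference for the dominant exon. Why they do is unknown, and only one gene supports the pattern. I expect some terminals of the ratio-three class, perhaps most, to be assigned to the ratio-six class. Our map would then overstate that class's territory.

I need reference values from terminals whose identity I know independently, by anatomy or a class-specific driver. Rescaling the somatic values won't do, as there's no established conversion. I'll image those terminals with both color assignments at fixed settings. The geometric mean of dominant/minor from the two constructs gives each class's calibrated terminal ratio.

I'll trust the tag only if the classes separate terminal against terminal, and the same class stays more biased toward the dominant exon after the colors are swapped.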